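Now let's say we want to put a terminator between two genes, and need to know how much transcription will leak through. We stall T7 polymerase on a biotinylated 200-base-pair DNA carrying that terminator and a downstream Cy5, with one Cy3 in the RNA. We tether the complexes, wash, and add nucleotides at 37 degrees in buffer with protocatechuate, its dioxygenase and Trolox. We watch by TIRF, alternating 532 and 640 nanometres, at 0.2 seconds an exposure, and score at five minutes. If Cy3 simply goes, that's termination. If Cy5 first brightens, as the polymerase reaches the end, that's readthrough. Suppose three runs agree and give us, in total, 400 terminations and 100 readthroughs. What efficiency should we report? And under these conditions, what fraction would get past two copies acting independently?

We should report 80% termination, or 400 of 500, with a 95% confidence interval of roughly 76 to 83%. Each copy leaks 20%, so two independent copies would let through 0.2 × 0.2, or 4%.

Could we be mistaking bleaching for termination? A dye would have to die before the polymerase settled the outcome. T7 polymerase crosses a template this short within seconds at 37 degrees, whereas these dyes, protected by oxygen scavenging and Trolox, typically last minutes under ordinary TIRF illumination. Few will bleach in that brief window, and later bleaching cannot undo an event we have already recorded. We can therefore plan on about one transcript in 25 escaping the pair.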